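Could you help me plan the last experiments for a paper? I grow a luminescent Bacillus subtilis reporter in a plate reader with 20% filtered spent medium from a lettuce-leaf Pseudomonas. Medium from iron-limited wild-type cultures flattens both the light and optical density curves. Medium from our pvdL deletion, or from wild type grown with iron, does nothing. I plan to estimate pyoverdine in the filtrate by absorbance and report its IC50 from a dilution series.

That series would give the potency of the whole filtrate, since every ingredient is diluted together. Your controls do not single out pyoverdine either, because deletion and iron could each eliminate another antimicrobial tied to its pathway.

Put your main effort into purification. Use C18 with a water wash and 70% acetonitrile elution, remove the solvent and confirm purity by HPLC. In your usual reporter medium, compare pure material with filtrate at matched pyoverdine concentrations, including solvent and iron-saturated wells. If the pure curve is much weaker, pyoverdine alone cannot explain your result.

Next, harvest from several low-iron media and test the extracts in one reporter medium, looking for high pyoverdine with normal growth.

Finally, fractionate wild-type and mutant cultures, retaining the aqueous phase and holding the HPLC gradient at 100% acetonitrile. Give each fraction a well, and follow other active peaks with candidate pathway deletions.

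Credit pyoverdine if the curves agree and activity travels with it. Otherwise, report the filtrate's IC50 as percent volume and leave the inhibitor unnamed.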